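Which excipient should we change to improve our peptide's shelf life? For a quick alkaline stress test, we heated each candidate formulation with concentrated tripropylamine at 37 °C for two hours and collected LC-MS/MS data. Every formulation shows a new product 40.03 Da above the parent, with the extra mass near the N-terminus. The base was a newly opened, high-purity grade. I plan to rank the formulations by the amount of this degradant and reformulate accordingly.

Ranking now could blame an excipient for something your base supplied. Tripropylamine, however fresh, can contain propionaldehyde, which condenses with N-termini and adds 40.031 Da. Repeat the test after mixing n-propylamine into the base solution at 7–9 mol% of the tripropylamine and waiting 20 minutes at room temperature. This remedy has had limited testing, so also run excipient-free peptide with no base, untreated base and pretreated base. If only untreated base produces the peak, it is a reagent adduct. Exclude it from your shelf-life argument and assess the remaining degradants before changing anything.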